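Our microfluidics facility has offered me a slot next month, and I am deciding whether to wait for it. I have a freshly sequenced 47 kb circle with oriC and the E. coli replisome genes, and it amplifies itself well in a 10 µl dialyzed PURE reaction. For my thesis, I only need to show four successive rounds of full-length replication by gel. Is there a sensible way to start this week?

Go ahead in bulk, supplementing both the reaction and the surrounding buffer with 8% (w/v) dextran 200,000 each time. Waiting for droplets presumes that fast-copying miniature circles are unavoidable. They are probably made during incubation, when snapped molecules are ligated shut, so reducing that source can be enough even with communal proteins.

Measure the intact supercoiled product and dilute it back to 50 pM for each new round. This hasn't been widely validated, so include four matching rounds without dextran. Judge by the last two gels, because early ones may look identical.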